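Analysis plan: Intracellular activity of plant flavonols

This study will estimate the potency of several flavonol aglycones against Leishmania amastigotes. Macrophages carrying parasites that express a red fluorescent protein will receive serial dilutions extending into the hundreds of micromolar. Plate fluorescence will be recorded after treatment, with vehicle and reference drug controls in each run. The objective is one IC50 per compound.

Primary IC50s will come from stained amastigote counts on chamber slides treated alongside the plates. From tens of micromolar upward, these compounds can contribute light even in a red channel, and washing and blank subtraction may leave it behind. Fluorescence alone could therefore make an active compound appear inactive.

We will score 200–500 fixed, Giemsa-stained macrophages per culture. The infection index will equal percentage infected × mean amastigotes per infected macrophage. Inhibition, defined as 100 × (1 − treated index/vehicle index), will be fitted by nonlinear regression.

Because interference thresholds are poorly established, every concentration will also be read in washed, uninfected macrophages. Doses will be excluded from fluorescence analysis if background exceeds vehicle variation or infected-well signal climbs with dose. Remaining background-corrected readings will give inhibition as 100 × (1 − treated signal/vehicle signal), supporting a secondary IC50 only if they bracket 50%.

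Agreement between readouts for the reference drug will validate the reporter only. Macrophage toxicity will be measured over the same exposure, with selectivity reported as CC50/IC50.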